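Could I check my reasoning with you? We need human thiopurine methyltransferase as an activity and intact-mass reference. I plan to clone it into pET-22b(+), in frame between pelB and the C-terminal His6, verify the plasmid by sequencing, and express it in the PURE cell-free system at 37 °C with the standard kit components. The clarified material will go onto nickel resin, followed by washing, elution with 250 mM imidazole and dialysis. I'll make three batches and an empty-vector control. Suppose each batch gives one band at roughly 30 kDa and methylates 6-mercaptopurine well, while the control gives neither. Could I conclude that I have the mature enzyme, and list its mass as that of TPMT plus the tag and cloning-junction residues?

The plasmid encodes pelB, TPMT, the junction residues and His6, so translation produces that whole fusion. In cells, pelB is removed by membrane-bound signal peptidase during export. Standard PURE contains neither membranes nor signal peptidase, so essentially every chain keeps its 22-residue leader, adding about 2.2 kDa. Deformylase and methionine aminopeptidase are also absent, so the initiating formylmethionine should remain, with the formyl group adding another 28 Da.

Clarification may remove aggregated fusion, but cannot process the soluble remainder. Nickel captures the C-terminal tag regardless of the leader, and dialysis cannot remove a covalent extension. Some PURE kits contain His-tagged factors that would copurify, although a single band and a clean control would argue against that here.

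The final checks would not establish processing. Roughly 29 and 31.5 kDa can both pass for 30 kDa on a gel, and an N-terminal extension need not prevent methylation.

The product would therefore be active, uncleaved formyl-pelB–TPMT–His6, roughly 2.24 kDa heavier than the proposed listing. TPMT is cytosolic and needs no leader, so the remedy is to reclone through NdeI/XhoI, removing pelB, and confirm the intact mass, allowing for formylmethionine, before using it as a reference.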